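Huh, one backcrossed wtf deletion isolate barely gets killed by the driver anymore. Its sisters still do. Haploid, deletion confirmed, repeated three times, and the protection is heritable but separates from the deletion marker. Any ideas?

My best bet is that this isolate carries an antidote at another wtf locus. Gene conversion during an ordinary cross can copy part of the driver into a paralog and give it matching specificity, so even sisters from isogenic parents can differ. It could also have inherited one from the other backcross parent, and a stray copy of the driver itself would protect too. The other good candidate is a spontaneous suppressor outside the family. Either way, separation from the marker argues against the deletion being responsible.

Freeze it now, then cross it to a sensitive sister and test the progeny of about ten tetrads against the driver. A 2:2 pattern indicates one locus. Watch that first cross for spore death too: if the survivors are mostly protected, you probably have an active driver. Test the backcross parents alongside to see whether the protection was already there, and run a PCR with primers inside the driver to look for a displaced copy, bearing in mind that a converted paralog may also amplify.

In the driver cross, ask which spores are rescued. An antidote should mainly save those that inherit it, whereas rescue regardless of inheritance suggests a suppressor of poison expression or action.

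To identify it, first Sanger sequence the driver's closest paralogs, especially antidote-only ones, from the isolate, a sensitive sister and both parents, using primers in unique flanks. Look for tracts copied from the driver, particularly in the last exon, and for changed repeat counts. If nothing differs, sequence pools of about 20 protected and 20 sensitive segregants, plus long reads from the isolate, since short reads mismap among wtf genes. Similarity alone doesn't prove suppression, so confirm by deleting the candidate or moving it into a sensitive sister. Use the sisters for your original experiment, and keep this one, as it could be interesting.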